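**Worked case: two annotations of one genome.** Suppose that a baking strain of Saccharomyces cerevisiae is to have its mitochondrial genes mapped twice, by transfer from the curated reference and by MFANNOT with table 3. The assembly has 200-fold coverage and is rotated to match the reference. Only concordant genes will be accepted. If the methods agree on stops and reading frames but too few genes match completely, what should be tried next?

One method inherits its boundaries, while the other searches for them under rules supplied with a translation table. A search that allows an additional, frequently occurring start signal tends to overshoot, even when it reads everything downstream correctly.

Here that signal is AUA, which MFANNOT accepts under table 3 without its being an established yeast mitochondrial initiator. Matches in AT-rich flanks pull starts upstream while preserving frames and stops, so ordinary genes would be rejected as discordant.

The next step is to define coordinates with table 4, using `-g 4`, and repeat the comparison. Starts displaced by this effect should return to the reference AUG. Then discard MFANNOT's proteins, join the exons, and translate them separately with table 3, recording that as the code in the final annotation.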